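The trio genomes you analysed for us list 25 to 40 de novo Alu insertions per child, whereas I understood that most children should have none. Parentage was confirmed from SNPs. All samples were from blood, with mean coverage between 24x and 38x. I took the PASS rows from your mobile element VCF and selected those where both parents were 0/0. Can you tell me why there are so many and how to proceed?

You're right to expect roughly one per 20 to 40 births. Nearly all of these will be miscalls, since PASS doesn't guarantee reliable parental genotypes.

1. Most are probably inherited insertions missed in a parent, as 0/0 can reflect weak evidence. Genotype each trio jointly, requiring at least 15 parental reads locally and no supporting clipped or discordant reads. Remove sites seen in unrelated samples or gnomAD-SV.
2. Others will be false calls in the child. Require both junctions, a poly(A) tail, a target site duplication and roughly heterozygous support.

Viewing 20 candidates across the trio in IGV will separate these quickly, because parental support points to the first cause. Test survivors by flanking and junction PCR in all three people, which can also reveal parental mosaicism.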